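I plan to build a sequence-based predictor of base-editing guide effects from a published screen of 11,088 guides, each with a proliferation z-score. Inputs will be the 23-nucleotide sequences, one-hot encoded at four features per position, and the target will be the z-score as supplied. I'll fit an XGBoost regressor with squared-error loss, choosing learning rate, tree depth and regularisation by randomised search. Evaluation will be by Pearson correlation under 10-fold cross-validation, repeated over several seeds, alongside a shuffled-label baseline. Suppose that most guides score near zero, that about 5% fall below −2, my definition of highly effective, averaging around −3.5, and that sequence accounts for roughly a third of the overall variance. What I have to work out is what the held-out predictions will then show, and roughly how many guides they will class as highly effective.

A guide's score passes through editing, the resulting protein change, the gene's importance for growth and screen noise. Your 23 nucleotides capture only part of that chain. Squared-error training estimates the average score given those inputs, so the unexplained two thirds of the variance is left out of the predictions.

The main risk is then applying the measured-score cutoff to that narrower distribution. If ordinary guides have a standard deviation near 1, adding your tail gives an overall mean near −0.2 and a variance of roughly 1.5. Even a model capturing the full third would give predictions with a standard deviation of only about 0.7. As a rough linear estimate, guides measured at −3.5 would be predicted a third of the way out from the mean, around −1.3. Keeping them below −2 on average would require retaining over half that distance, so the shrinkage is ample to change their classification.

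About 550 guides actually fall below −2, but that cutoff lies roughly 2.6 standard deviations into the predictions. A normal approximation puts about 50 guides beyond it. Your skewed distribution could raise that to a couple of hundred, depending on whether strong guides share distinctive features. Scarce extreme examples and regularisation may compress predictions further, but more data would not remove the underlying shrinkage. Pearson correlation will not reveal it because it ignores scale.

Expect a stable correlation of about 0.5, with a ceiling near 0.58, and a shuffled baseline near zero. Yet only roughly 50 to 200 guides, possibly fewer, will be called highly effective, so most of the 550 will be missed despite useful ranking. To select guides, take the top-ranked ones or train a classifier for scores below −2, choosing its threshold within the training folds. Report held-out precision and recall alongside a plot of predicted against observed scores.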